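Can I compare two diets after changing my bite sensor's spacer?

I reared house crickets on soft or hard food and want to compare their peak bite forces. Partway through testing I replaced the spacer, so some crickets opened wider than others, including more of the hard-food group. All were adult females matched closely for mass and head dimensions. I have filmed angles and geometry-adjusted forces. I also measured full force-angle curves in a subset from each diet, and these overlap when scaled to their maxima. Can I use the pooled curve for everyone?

Yes, the pooled curve is suitable here.

Sharing a curve becomes risky when animals span a range of sizes, because the angle of greatest force can move with size. A small animal at a wide opening may then be nearer its peak than a large one at a narrow opening, and you would need separate optima for the size classes. Your crickets are matched in mass and head dimensions, so there is no size range over which that shift could act. Your overlapping curves also support using the same shape for both diets.

Scale the pooled curve so that its maximum is one, and read off its value f at each cricket's filmed angle. Divide that cricket's adjusted force by f, staying within the angles that the curve covers. Keep one estimate per individual, then compare diets with your usual model, accounting for rearing cage if they were housed in groups. Report the difference with a confidence interval, and plot residuals by spacer to confirm that the hardware change left no offset.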